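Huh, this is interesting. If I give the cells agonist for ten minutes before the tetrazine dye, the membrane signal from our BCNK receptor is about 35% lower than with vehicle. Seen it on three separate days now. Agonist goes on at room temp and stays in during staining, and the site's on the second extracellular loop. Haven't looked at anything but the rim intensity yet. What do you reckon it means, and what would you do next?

My first bet is internalization, leaving fewer receptors on the surface for the dye to reach. Room temperature slows endocytosis but doesn't stop it, and the cells have the staining period as well as those ten minutes. A close second is that bound agonist, or the conformation it stabilizes, shields the BCNK and slows the click, which is quite plausible on the second extracellular loop. Live-cell labeling can leave most sites unreacted, so rim intensity can track reactivity as well as receptor number. Less likely, labeling is unchanged but the dye is dimmer on the occupied receptor.

The quickest test is to reverse the order. Label first, wash, then add agonist and image the same cells for the same total time, with a vehicle control for bleaching. A gradual loss of rim signal with new puncta means internalization. A rapid drop without puncta that reverses on washout suggests a change in dye brightness. No change points toward reduced labeling, provided the labeled receptor still responds to agonist. Your existing images may not settle it, because an impermeant dye never labels receptors that have already gone inside.

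Alongside that, repeat your original experiment with both agonist and dye on ice, allowing longer for binding. If the difference persists with endocytosis stopped, shielding becomes the favorite. An antibody against an extracellular tag away from the binding site, used on unpermeabilized cells, gives an independent measure of surface receptor. It should fall by about 35% if internalization explains everything, and less if both effects contribute.

If surface levels hold steady, run a labeling time course from about 1 to 30 minutes. Less dye per surface receptor supports reduced accessibility even if it never catches up, because labeling can slow to a crawl after a minute or two, well short of completion. That varies between labs, so check your labeled fraction against a brightness-calibrated reference, such as a GFP fusion, before treating a plateau as saturation. Then try an antagonist and a BCNK site away from the pocket to help distinguish simple obstruction from an activation-dependent movement, which could give you a useful conformational assay.

Whichever it is, an agonist concentration series is worth running to check that the effect tracks the expected potency. If you just need equal labeling across conditions, stain before stimulating.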